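Must a harsh treatment erase what you want to detect?

Formaldehyde reacts with amino groups in certain loose bacterial capsules, so staining live cells seems safer. Yet polyclonal antibodies can still bind after fixation, giving a stronger, steadier signal, probably because the capsule no longer washes off.

Spiders kept for years in 95% ethanol at room temperature seem hopeless sources of RNA. They can nevertheless yield thousands of coding sequences, probably because dehydration slows decay, and because overlapping fragments suffice for assembly.

In both, detection needs only a small part of the specimen to last.

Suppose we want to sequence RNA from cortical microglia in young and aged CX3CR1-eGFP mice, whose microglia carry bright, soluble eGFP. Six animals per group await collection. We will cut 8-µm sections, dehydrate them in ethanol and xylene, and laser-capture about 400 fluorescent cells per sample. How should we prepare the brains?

Again, a needed signal faces an apparently destructive treatment, which invites an unnecessary workaround.

| Signal | Feared treatment | Workaround | Cost |
|---|---|---|---|
| Capsule staining | Formaldehyde | Staining live | Weak signal |
| Spider RNA | Long storage | Recollecting | Field seasons |
| eGFP | Solvents | Fixing first | Less and poorer RNA |

The capsule's remedy doesn't transfer, because we need extractable RNA. Nor does plain freezing serve, since it usually leaves weak fluorescence.

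What the comparison cannot supply is a fact about this tissue: bright, soluble eGFP stays identifiable without aldehydes if the brain receives sucrose before freezing. The mechanism is unproven.

Perfuse with 20 ml of phosphate-buffered saline (PBS), then 20 ml of 20% sucrose in PBS. Refrigerate overnight in 30% sucrose and freeze in isopentane at −40 °C. Section, dehydrate and vacuum-dry for at least an hour. Confirm on a pilot slide that cells are visible, and measure the leftover tissue's RNA integrity number. Values above 8 are achievable.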